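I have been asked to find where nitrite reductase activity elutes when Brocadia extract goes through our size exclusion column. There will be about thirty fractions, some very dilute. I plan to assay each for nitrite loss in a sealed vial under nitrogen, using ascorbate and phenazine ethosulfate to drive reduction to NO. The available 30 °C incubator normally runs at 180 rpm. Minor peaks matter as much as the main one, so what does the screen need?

I should use small reactions in big vials and keep them off the moving platform. Shaking depresses this activity in Kuenenia preparations, and should Brocadia share that behaviour, a minor peak could sink into the blank. More headspace raises the Kuenenia rate. Even if that gain comes from the escape of inhibitory NO, I cannot take it as a reason to shake.

Each 20 mL vial will get 0.3 mL in total, including 50 µL of fraction. Final concentrations will be 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate, with 0.5 mM nitrite added last. Then I will seal and incubate in the dark at 30 °C for 2–4 hours.

As this is another genus, I will try one batch of unfractionated extract both ways first, in triplicate, with enzyme-free blanks for each and identical temperature, fill and anoxic handling. I will read nitrite at two and four hours. Without a blank-corrected gain from shaking that plainly outstrips the scatter, all thirty fractions go on a fixed shelf.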